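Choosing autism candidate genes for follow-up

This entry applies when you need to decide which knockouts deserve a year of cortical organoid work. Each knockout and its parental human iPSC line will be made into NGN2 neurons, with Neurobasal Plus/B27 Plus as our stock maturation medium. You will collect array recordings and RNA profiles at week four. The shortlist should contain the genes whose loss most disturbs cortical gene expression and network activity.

1. Keep both Neurobasal Plus and B27 Plus off the neurons for seven days after replating. Immediate exposure drives posterior genes such as HOXA1 up and cortical TBR1 mRNA down, even in patterned cells. Since they still fire, you could unknowingly rank your genes in the wrong kind of neuron.
2. Begin each batch with six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2. Without patterning, NGN2 neurons make little FOXG1 or TBR1, although they express BRN2 and CUX1/2.
3. Induce with 2 µg/mL doxycycline for two days, then replate in standard Neurobasal with retinoid-free B27. Both bottles must change, because the responsible ingredient could be in either Plus product.
4. Bring in Plus on day seven after replating. This timing largely preserves forebrain identity and gives active networks. Expect around four in five parental neurons to stain for FOXG1 on day 14.
5. At week four, compare each knockout with parental cells fed on the same schedule, and send those with the largest reproducible changes on to organoids.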